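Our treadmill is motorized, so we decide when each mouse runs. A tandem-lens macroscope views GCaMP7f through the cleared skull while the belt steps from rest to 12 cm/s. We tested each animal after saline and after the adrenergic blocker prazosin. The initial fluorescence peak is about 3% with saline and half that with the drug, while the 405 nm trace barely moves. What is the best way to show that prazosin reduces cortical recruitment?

You need to repeat both treatments in GFP-only mice before drawing that conclusion. Blood absorbs the light you image with, and when running starts, intact-skull recordings can show a brisk peak and gradual sag with no calcium sensor present. Prazosin acts on vessels, so it could shrink that peak. A quiet 405 nm trace does not exclude this, since absorption and penetration vary with wavelength.

Match the controls for expression pattern, surgery, optics, dose, and belt speed. Calculate (F − F0)/F0 from the stationary baseline F0, correct every animal identically, and see whether GFP traces flatten early and late. For each region, calculate (GCaMP drug − GCaMP saline) − (GFP drug − GFP saline), bootstrapping mice and then trials. Unequal brightness makes this approximate, so require a clear excess and confirm it electrophysiologically.

Glass in place of the skull should largely eliminate the false peak, though the sag would stay. Few data establish how general this is, so let your own GFP recordings decide whether your correction suffices.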